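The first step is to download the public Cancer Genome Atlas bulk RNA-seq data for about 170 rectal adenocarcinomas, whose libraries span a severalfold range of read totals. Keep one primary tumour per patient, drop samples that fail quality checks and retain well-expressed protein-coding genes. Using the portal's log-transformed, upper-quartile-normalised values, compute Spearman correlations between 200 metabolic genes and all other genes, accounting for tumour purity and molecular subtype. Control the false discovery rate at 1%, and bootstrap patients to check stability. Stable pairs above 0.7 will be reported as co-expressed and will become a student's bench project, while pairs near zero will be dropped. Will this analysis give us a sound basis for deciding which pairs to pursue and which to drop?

With about 170 patients, the standard error of a correlation near zero is roughly 0.08, so chance alone is very unlikely to produce 0.7, even across a few million pairs. Differences in stromal content and subtype could produce it, but you already account for those. Shallow libraries also add counting noise, although that should be small for well-expressed genes.

The range of read totals could matter in another way, however. Upper-quartile normalisation divides every gene in a sample by one factor, which works only if all genes scale alike with depth. These tumours were processed on different plates at different times, so depth can travel with changes in library preparation that affect genes unequally. Genes that rise more than the scaling factor remain positively associated with depth, while genes that rise less are overcorrected and become negatively associated. Taking logarithms or ranks does not remove those trends.

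Suppose two unrelated genes each correlate at 0.85 with that technical factor. Their expected correlation is about 0.85 squared, or 0.72, which passes your threshold. Conversely, if technical variation makes up 40% of each gene's variance and pushes them in opposite directions, a true correlation of 0.7 becomes 0.6 times 0.7 minus 0.4, or almost zero. You could therefore both pursue false pairs and discard real ones. Bootstrapping would reproduce the same bias in each resample and make it look stable, while false discovery control would treat it as real signal.

As it stands, I would not rely on this analysis for either decision. I think the risk is substantial, though I cannot say how many pairs it affects. Adjust each gene for log library size and plate, alongside purity and subtype, before computing correlations. Then confirm that each result holds within groups of similar depth and processing date before you hand a pair to the student or drop it.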